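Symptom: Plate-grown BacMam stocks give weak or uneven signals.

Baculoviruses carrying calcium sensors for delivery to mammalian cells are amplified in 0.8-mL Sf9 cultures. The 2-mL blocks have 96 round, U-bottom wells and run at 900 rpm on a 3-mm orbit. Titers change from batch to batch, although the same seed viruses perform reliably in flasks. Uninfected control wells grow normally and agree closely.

Likely cause: The producer cells sink once infection enlarges them. Uninfected controls remain small enough to stay suspended, so they make an inadequate speed look satisfactory.

Remedy: Verify the orbit diameter and run the blocks at 1,200 rpm from seeding to harvest. Do not retain a gentler setting for virus production. At 900 rpm, the shaker delivers only a little over half the acceleration that it does at 1,200. Maintain 27 °C and roughly 70% humidity, use a breathable seal, and harvest within about four days.

Confirmation: When the cells are visibly swollen, stop the shaker and immediately look for deposits. Count cells from near the surface before and after mixing the well. A higher second count indicates settling. At the corrected speed, the counts should agree, the seal should stay dry, and viability and titer should resemble those of an infected flask. Reamplify any stocks that remain weak.

Limits: This setting derives from a single laboratory. Validate separately for square wells, other orbits or volumes outside 0.5-1.0 mL.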